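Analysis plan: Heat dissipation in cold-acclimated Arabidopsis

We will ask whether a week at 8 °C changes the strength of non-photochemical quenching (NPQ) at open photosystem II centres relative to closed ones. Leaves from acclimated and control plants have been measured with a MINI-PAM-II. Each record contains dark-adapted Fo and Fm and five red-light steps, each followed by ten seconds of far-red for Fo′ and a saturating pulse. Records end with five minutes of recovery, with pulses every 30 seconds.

Instrument calibration will precede any treatment comparison. Built-in far-red can increase measuring-light output, and an increase of only a couple of percent can conceal a substantial share of open-centre NPQ. We will therefore record an inert fluorescent standard at the experimental settings, define g as its far-red-on to far-red-off signal ratio, and divide all readings made under far-red by g. Additive offsets will be assessed with a non-fluorescent blank.

A constant photosystem I contribution of 30% of Fo will then be subtracted throughout, with 20% and 40% as sensitivity analyses.

The primary outcome will be NPQopen/NPQclosed, where NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

Because NPQ may relax during reopening, we will validate this outcome by regressing Fm/F′ − 1 on NPQclosed, pairing each Fm′ with the F′ recorded less than a second earlier. Points under actinic light or with incomplete reopening will be excluded. Leaves will be fitted individually, since photoinhibition and state transitions can move intercepts. Slopes should agree with the primary outcome, and intercepts should approach Fm/Fo − 1. Disagreements will be investigated before treatments are compared.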